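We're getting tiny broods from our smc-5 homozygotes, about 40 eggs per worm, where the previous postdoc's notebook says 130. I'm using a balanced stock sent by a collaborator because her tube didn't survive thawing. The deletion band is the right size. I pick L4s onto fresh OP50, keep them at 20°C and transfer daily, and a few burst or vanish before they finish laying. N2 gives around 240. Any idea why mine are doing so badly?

My best bet is that you and the postdoc are measuring different genetic backgrounds or different generations of homozygotes. Your N2 count makes food, temperature and general handling unlikely culprits. Some bursting is plausible in smc-5 mutants, and losing a few mothers would not by itself turn 130 into 40.

1. The collaborator's stock may differ from hers. Repair mutants accumulate harmful mutations, which a balancer can shelter, while a long-kept homozygous line can pick up suppressors. The right band rules out neither. Compare allele names and outcrossing histories, then outcross four times to your N2, rebalance, and test two or three independent lines.
2. You may be scoring a later generation. Homozygotes from heterozygous mothers receive maternal product, and their descendants can be much less fertile. Pick marker-negative L4s directly from well-fed balanced mothers, and check which generation she used.
3. The counting may differ. Including mothers that burst or vanish lowers the mean, and she may have excluded these or sterile animals. Record every worm's fate, and report complete broods separately from losses. Count dead eggs plus larvae until laying stops, since sick worms can lay late.

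Start by recalculating your existing data using only mothers that finished laying, which takes minutes. Then run about 15 first-generation and 15 second-generation homozygotes alongside N2, while starting the outcross. If the first generation approaches 130, generation explains it. If both stay low and outcrossing raises the number, it was background. Ask the collaborator what they get too, because 40 in their hands would point straight to the strain.

To lose fewer worms, use a small central lawn, transfer gently with a blob of bacteria, and check the plate walls for dried bodies.

If independent outcrossed lines still give about 40, confirm with a second allele or a fresh stock from the CGC, and trust your number. Freeze the cleaned lines promptly and test-thaw a vial.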